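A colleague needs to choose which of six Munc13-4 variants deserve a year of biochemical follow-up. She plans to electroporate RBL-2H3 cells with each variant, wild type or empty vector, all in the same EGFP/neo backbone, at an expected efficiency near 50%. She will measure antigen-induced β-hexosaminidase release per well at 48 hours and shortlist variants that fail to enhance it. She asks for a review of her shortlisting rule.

The rule works only if wild type stands well clear of empty vector, and under this plan it probably will not. Overexpressed Munc13-4 hardly raises release in unselected RBL-2H3 cultures. Fully active variants could therefore look defective and take up a year of work.

The essential change is to put every transfection, including empty vector, into 0.6 mg/ml G418 between hours 24 and 48. About nine cells in ten then express the plasmid, and the wild-type enhancement becomes marked. Depletion of untransfected cells is the probable explanation, but greater expression per cell may be involved. Dividing unselected effects by transfection efficiency is therefore no substitute.

She should confirm the mammalian resistance cassette in all eight plasmids and at least double her starting cells, as recovery is hard to predict. She should then assay equal numbers of viable survivors and check that each variant is expressed. Selected controls still respond to antigen, and their spontaneous release, which she should measure, is usually under 3% in 20 minutes.

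I recommend adding selection and shortlisting variants only from runs in which wild type clearly exceeds the selected vector control.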